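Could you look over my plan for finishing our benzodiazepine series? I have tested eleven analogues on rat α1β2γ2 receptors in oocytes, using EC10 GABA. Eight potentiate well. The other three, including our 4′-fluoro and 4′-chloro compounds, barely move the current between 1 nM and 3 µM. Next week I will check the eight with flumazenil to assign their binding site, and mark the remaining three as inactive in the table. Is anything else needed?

Give those three full curves in 3 µM flumazenil first. Classical-site potentiation could be cancelling inhibition elsewhere, particularly in your 4′-halogenated pair, and checking only the potentiators would miss it.

Pre-apply both drugs, cover 1–3000 nM, and divide each current by the GABA-plus-flumazenil response, correcting with time-matched controls. Collect at least four independent experiments. If the ratio falls with concentration and its plateau's confidence interval excludes 1, report inhibition unmasked by flumazenil, consistent with opposing actions. The halogen pattern rests on few compounds, so test all three individually.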